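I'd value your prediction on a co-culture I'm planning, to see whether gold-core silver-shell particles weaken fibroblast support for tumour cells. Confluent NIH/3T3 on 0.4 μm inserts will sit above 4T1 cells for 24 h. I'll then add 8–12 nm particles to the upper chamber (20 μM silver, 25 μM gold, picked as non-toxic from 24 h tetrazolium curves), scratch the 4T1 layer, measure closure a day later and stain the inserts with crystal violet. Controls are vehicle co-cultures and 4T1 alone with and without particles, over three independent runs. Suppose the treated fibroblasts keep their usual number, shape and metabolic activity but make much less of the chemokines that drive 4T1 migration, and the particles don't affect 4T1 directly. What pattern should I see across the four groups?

The first thing I notice is that a 0.4 μm membrane keeps the cells apart but passes anything soluble, so the 4T1 cells would receive material leaking from injured fibroblasts as readily as secreted chemokines. Silver can damage membranes at sufficient doses, so could leakage be driving the result? It would take appreciable lysis, and that should leave fewer cells, altered shapes or reduced metabolic activity. Your fibroblasts show none of those, and the dose was chosen to be non-toxic. A trace of leakage is a poor rival to a large fall in the very chemokines that drive migration, so I would set it aside.

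Particles this small can also cross the insert, but you have specified that they do not affect 4T1 directly, and your monoculture pair will show that.

I therefore expect the vehicle co-culture to close fastest. The two 4T1-only groups should close more slowly and match each other. The treated co-culture should fall clearly below the vehicle co-culture, towards the monoculture level. It may well stay somewhat above that level, because chemokine output is reduced without being abolished, and factors released during the first 24 h will remain unless you change the medium. Crystal violet should show similarly intact fibroblast layers on treated and vehicle inserts.

Particles slowing closure only when fibroblasts are present is the pattern you would expect from weakened fibroblast support, so test that interaction across your three runs.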